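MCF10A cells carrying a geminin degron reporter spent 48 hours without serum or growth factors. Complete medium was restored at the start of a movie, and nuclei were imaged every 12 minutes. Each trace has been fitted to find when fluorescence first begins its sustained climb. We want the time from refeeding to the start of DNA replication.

The reporter accumulates once APC/C-Cdh1 stops destroying it, so the fitted time, t0, dates that inactivation. Detectable replication follows after a delay, d. Therefore, entry time = t0 + d − refeeding time.

In cycling cells d is near zero, but in the first cycle after starvation it is roughly an hour, so t0 alone runs early. Add one hour and state the assumption. That value has limited support, so check it by pulsing filmed cells with EdU, fixing immediately, and finding how long after onset median EdU rises and stays above G1 background.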